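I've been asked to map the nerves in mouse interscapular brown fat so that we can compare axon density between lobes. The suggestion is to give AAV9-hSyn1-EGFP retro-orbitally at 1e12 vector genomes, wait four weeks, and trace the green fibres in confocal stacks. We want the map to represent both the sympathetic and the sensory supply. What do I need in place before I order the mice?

My density figure will count only the axons that express the reporter. In inguinal white fat, systemic AAV9-hSyn1 can miss fibres positive for tyrosine hydroxylase (TH) or CGRP, both of which EF1α labels. Results differ between labs, and I can't say whether brown fat behaves the same way, so I need to try our vector in this depot.

Green fibres alone won't settle it, because a small, biased subset would still look like nerves. I'll inject a few pilot mice as planned and give another saline to show me the autofluorescence. At four weeks I'll co-stain for GFP, TH and CGRP. For each marker, I'll find the positive axons first and then ask how many carry GFP.

If both classes are well covered, I'll order the cohort and keep hSyn1. If either is largely missing, I'll repeat the pilot with EF1α, leaving capsid, reporter, dose and route alone. Should both fail, I'll examine the injection, titre and capsid. If EF1α fills the gap, I'll use it and accept the extra non-neuronal background.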